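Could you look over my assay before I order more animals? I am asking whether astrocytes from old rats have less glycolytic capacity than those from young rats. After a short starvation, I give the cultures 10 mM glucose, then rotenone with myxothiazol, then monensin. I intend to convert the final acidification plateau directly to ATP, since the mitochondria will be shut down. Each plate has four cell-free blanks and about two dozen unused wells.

Use the spare wells for astrocytes of both ages given only glutamine or only pyruvate, with exactly the same starvation, drugs and timing. After this treatment, cells can acidify the medium even without sugar. Neither blanks nor a CO₂ correction will remove that signal, and if it varies with age, it could pass for a difference in glycolysis. Allow for something like a sixth of the glucose value, although that guide comes from a single cell line and may not hold for astrocytes.

For every well, subtract the blank, divide by that medium's buffering power, count one ATP per proton and normalize to protein. For each age, report the glucose capacity G, each apparent sugar-free capacity B, and B/G. Then compare ages using both G and G − B, subtracting within each independent preparation. Trust an age effect that appears both ways.

Subtraction is unvalidated, so if you need absolute capacities, measure lactate over the same interval in glucose and glutamine wells. Acid exceeding lactate by about B in the glucose wells supports subtracting, while agreement argues against it.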